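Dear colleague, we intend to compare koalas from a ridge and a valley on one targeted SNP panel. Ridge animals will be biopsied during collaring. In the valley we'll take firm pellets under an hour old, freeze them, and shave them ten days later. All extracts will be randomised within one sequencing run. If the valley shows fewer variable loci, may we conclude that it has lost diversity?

A sequencing batch effect is what reviewers usually raise, and your randomised single run answers it.

However, one group's DNA comes from solid tissue, while the other's must be cut from the face of something mostly foreign. Such cutting probably retrieves little of the target and plenty that obstructs its detection, so a difference in recovery can pass for biology.

Your valley samples would be sparse host cells among leaf debris. That account is only a likely one, but you should expect about two thirds of their loci to be missing. Variants would go unseen, and the valley could look impoverished when it isn't. So you couldn't draw that conclusion from the count.

Please wash the valley pellets when you collect them. Put each in a wide tube with the kit's starting volume of lysis buffer, shake it without letting it crumble, and remove it. Freeze the wash promptly at −20°C and use it alone for extraction. Completeness should then approach that of biopsies. That doesn't guarantee equivalence, so also wash pellets from a few ridge animals, check their calls against tissue, and compare the populations at loci well called in both.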